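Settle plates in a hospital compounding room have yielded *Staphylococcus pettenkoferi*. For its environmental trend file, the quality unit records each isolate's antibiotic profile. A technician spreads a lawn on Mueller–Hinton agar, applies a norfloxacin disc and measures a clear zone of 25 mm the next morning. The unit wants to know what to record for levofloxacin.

Drug concentration falls with distance from the disc, so resistance shrinks the zone:

observed diameter = usual diameter − loss.

The 17 mm screen therefore detects only losses exceeding the usual diameter minus 17. For this species, that is about 36 − 17 = 19 mm. Levofloxacin resistance can cost just 11–14 mm and escape detection.

Here the loss is 11 mm, so measure the levofloxacin minimum inhibitory concentration before recording anything. Above 1 mg/L is resistant (EUCAST version 15). Evidence is limited, and shrinkage alone does not prove resistance.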